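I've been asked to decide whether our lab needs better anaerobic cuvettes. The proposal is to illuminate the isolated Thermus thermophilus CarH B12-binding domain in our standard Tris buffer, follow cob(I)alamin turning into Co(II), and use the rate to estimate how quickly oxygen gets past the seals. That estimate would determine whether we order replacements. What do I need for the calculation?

Most people would equate Co(I) loss with oxygen entry. I can't, because even anaerobically this domain decays faster in Tris than in phosphate, with the wild type finishing in about an hour in Tris. I could end up condemning sound cuvettes.

I'll exchange one batch into each buffer, match pH, ionic strength, temperature, degassing and light, and compare decay at 388 nm. Phosphate will preserve Co(I) longer, but its remaining decay isn't automatically leakage either. I'll use phosphate for our Co(I) work and test the seals with an oxygen sensor before ordering anything.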